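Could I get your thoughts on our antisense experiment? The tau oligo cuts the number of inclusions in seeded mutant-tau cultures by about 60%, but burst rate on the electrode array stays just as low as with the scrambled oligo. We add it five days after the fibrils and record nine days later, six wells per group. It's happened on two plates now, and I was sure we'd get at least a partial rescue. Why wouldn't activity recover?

My best bet is that the oligo arrives too late. Seeding has a five-day head start and knockdown takes several more days, so you may be preventing later inclusions after the network is already damaged. These are the explanations I'd consider, likeliest first.

1. Synapses or neurons were lost before tau fell. Compare NeuN counts and synaptic puncta with unseeded cultures, since cell loss can also lower inclusion counts. Try dosing about five days before the fibrils, and follow recovery for another week or two.

2. The remaining pathology is enough to suppress bursting. Bursts depend on the whole network, and inclusion counts miss neuritic aggregates and soluble species. Seeded P301S transgenic neurons without inclusions can carry diffuse and punctate phospho-tau that detergent extraction hides. This may not occur in your cultures or explain the slowing, so check by fixing without detergent, then permeabilising and comparing AT8 staining in both oligo groups with unseeded wells. Measure soluble and insoluble tau, and try a higher dose if knockdown is incomplete.

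3. Treatment itself lowers activity and masks a rescue. Tau reduction can dampen excitability, and oligos can have their own toxicity. If unseeded wells also slow down, reduce the dose and try a second sequence, ideally one that spares mouse tau if yours targets both.

4. The fibril preparation suppresses activity independently of inclusions. A drop within a day or two, or in tau knockout neurons, would point this way. Use less material, wash it out, and compare with buffer and monomer.

The quickest way to separate these is one plate of seeded and unseeded wells, each given vehicle, scrambled or tau oligo, plus a seeded group pretreated with tau oligo. Record before seeding and every two or three days, always at the same interval after feeding. Rescue with pretreatment alone points to timing.

First, though, reanalyse your existing plates for firing rate, active electrodes and synchrony, and check the confidence interval on burst rate. Six wells per group can easily miss a modest rescue. If even early, strong knockdown fails across independent preparations, inclusion load probably isn't driving the deficit, and I'd move to calcium imaging with endpoint staining to compare cells with and without inclusions. Include unseeded mutant-tau cultures as the reference, since both groups may be affected.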